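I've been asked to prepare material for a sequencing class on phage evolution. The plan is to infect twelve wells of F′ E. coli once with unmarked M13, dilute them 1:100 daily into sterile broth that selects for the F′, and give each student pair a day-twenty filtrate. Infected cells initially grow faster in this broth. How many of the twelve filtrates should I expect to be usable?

The phage goes in once, and after that I'm relying largely on cells handing it down for about 130 generations. Anything that lives outside the chromosome can miss a daughter at division. If nothing removes or reinfects those daughters, their descendants can inherit the whole culture.

What would stop that here? The broth selects for the receptor plasmid, but a cell needs no M13 to grow in it. Phage copy number and output fall as infections age, which probably lets empty cells accumulate, though resistance could contribute too. The early growth advantage tempts me to answer twelve, but it is known not to secure the infection. I could hand out filtrates with nothing to sequence.

So I should expect only a minority to be usable, even if every well still grows quickly. I'll change the transfer to 196 µl of medium, 2 µl of the previous culture and 2 µl of a 1:100 dilution of uninfected ancestor, grown overnight from frozen stock. At similar densities that gives about 1% fresh hosts, which can keep M13 going. Every fifth passage, including the last before class, I'll spot 2 µl of each well's filtrate on an overlay of the ancestor and follow up any blanks by PCR.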